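To learn whether phosphorylation of a bacterial kinase raises or lowers polysaccharide output, microbiologists replace its tail tyrosines with phenylalanine, which cannot accept phosphate. The answer can come out backwards, probably because the replacement also breaks a contact between subunits, just as phosphorylation would.

To learn whether the protein TDP43 must form droplets to splice RNA, cell biologists strip the aromatic residues from its disordered segments. Splicing suffers, but two of those residues assist it independently of droplets. A narrower change prevents droplets and leaves splicing largely intact. Both tools disturb something beyond their target, and our users face a comparable choice.

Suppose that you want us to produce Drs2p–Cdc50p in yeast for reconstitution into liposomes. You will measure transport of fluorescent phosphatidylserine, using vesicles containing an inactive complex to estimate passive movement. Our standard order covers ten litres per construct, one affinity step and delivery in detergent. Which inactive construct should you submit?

The disabling mutation is your version of those tyrosine and aromatic replacements, and what it must preserve is the amount of intact complex. Otherwise you will have too few control vesicles, or protein-poor ones. If inserted protein makes the membranes leakier, these would underestimate passive movement and inflate apparent pumping.

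We advise against D560N, at the phosphorylated aspartate, because it drastically lowers expression of both Drs2p and Cdc50p. The cause is uncertain, but no change to our purification can recover protein that the cells don't contain. Submit E342Q, which disables dephosphorylation and purifies at wild-type levels. Request a pilot comparing both subunits from equal culture volumes. E342Q should still become phosphorylated, so reserve D560N for work requiring no phosphoenzyme, and then order ten litres divided by its yield relative to wild type.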